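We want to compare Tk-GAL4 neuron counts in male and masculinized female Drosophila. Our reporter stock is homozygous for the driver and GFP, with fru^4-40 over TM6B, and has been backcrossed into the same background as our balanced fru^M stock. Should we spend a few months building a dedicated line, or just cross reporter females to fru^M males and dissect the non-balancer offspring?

Genetic background is the usual reason to rebuild, but your backcrossing has dealt with that.

With any direct cross, I check what the reporter parent contributes at the locus under study, since that can alter how completely the chosen allele acts. For these neurons, the trouble arises when fru^M lies opposite wild-type fru. Such females get an incomplete cluster, for reasons still unknown, and make FruM look less capable than it is.

Your non-balancer offspring, however, must all receive fru^4-40 from their mothers. The daughters will be fru^M/fru^4-40, the combination in which one copy gives male cell numbers and gross morphology. A new line would gain you nothing. Make the direct cross, include your usual control genotypes, and expect about five to six cells per hemibrain in both daughters and sons.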